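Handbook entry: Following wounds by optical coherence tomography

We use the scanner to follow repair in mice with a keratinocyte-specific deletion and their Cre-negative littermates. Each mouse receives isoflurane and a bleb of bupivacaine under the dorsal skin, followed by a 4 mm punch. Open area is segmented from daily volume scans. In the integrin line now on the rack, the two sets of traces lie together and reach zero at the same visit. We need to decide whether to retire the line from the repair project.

The punch goes through skin injected with bupivacaine. This drug can slow early closure for days after sensation returns, removing the lead that controls would have had. Dosing everyone equally can therefore erase a real genotype difference, and neither finer scans nor more mice will recover it. Keep the line until you have compared it without the drug.

1. **Randomise both genotypes concurrently to bupivacaine or saline.** The saline arms are the essential addition. Arrange other pain relief with the veterinarian and give it to all four arms, since systemic analgesics may also alter repair.
2. **Summarise the early scans separately.** Set f(t) to open area divided by day 0 area. Sum [f(t) + f(t+1)]/2 across daily intervals to get the area under the curve, both overall and for days 0–5. An early delay can leave the closing day unchanged.
3. **Estimate the interaction with its confidence interval.** Subtract the deleted-minus-control difference under bupivacaine from that under saline. Count mice, because scans of one animal are not independent, and size groups for this contrast from pilot variance.
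4. **Compare the two control arms.** Slower closure with the drug, together with a narrower genotype gap, indicates masking.
5. **Measure expression in this strain, and try another before generalising.** A background that makes little of the protein may show little effect of losing it.
6. **Rescue any deficit.** Restoring expression ties the delay to the gene. For extracellular proteins, apply protein and vehicle to paired wounds.

Meanwhile, record: "No difference was detected under local bupivacaine, which may mask one. The gene's contribution is unresolved."

Evidence for masking is narrow and laboratories disagree, so let step 4 tell you whether it happens here. Other anaesthetics may behave differently, and wounds made without local anaesthetic do not raise this concern.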